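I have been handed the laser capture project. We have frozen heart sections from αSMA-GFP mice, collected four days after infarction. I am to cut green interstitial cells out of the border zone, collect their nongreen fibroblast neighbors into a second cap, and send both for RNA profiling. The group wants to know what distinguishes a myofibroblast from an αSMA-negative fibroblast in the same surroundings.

My comparison needs those neighbors to lack αSMA. At day 4, green cells are mostly genuine, but roughly four in five αSMA-positive cells can be dark, probably because GFP trails the protein. I would be cutting myofibroblasts into both caps, flattening the differences. The evidence is limited, so I will co-stain spare sections and count how many dark fibroblasts contain αSMA. If many do, I will pick cells by an RNA-preserving αSMA stain, or request hearts from around day 10 and confirm that the two labels agree there.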